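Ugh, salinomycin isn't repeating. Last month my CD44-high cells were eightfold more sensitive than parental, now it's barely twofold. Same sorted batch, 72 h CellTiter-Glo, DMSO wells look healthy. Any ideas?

My best bet is that the CD44-high cells have drifted back towards the parental mixture, which can easily happen over a month in culture. Stain both for CD44 and CD24 today, using the original antibodies and gates, and compare with your post-sort plots. If the enrichment has faded, re-sort or thaw an early vial, and assay within two or three passages.

If these are HMLER or similar cells, check their medium before re-sorting. Grown attached in serum-free mammosphere medium, they can produce CD24-high epithelial cells within two weeks, whereas complete medium with 10% serum can hold the phenotype for about a month. This varies between labs, so grow some in each for two weeks and restain before switching.

Meanwhile, compare the absolute IC50s between runs. If the CD44-high cells became more resistant, that fits drift. If the parentals became more sensitive, they may have gained mesenchymal cells, which can happen when short trypsinisation leaves the stickier epithelial cells behind. Go back to early parentals and harvest the whole flask at each split.

Next I'd suspect density or assay medium, since growth rate and serum binding both affect apparent potency. Healthy DMSO wells can still be overgrown by 72 hours. Seed roughly 1,000 to 3,000 cells per well in 96-well plates so controls finish below 80% confluence, and match last month's serum lot and percentage, if you use it. Read a spare plate at dosing so you can correct for growth rate.

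The drug stock comes third, because lost potency should shift both curves and largely preserve the ratio. If both moved right, particularly if the parental curve no longer reaches its bottom plateau, make fresh stock and freeze single-use aliquots.

One experiment should separate these. Run current and freshly sorted CD44-high cells beside parentals, at two densities, with old and new drug. Use nine threefold dilutions down from 30 µM in triplicate, with matched DMSO.

If fresh cells and drug still give twofold, test for mycoplasma and check with cell counts or colony formation after washout, since salinomycin disturbs mitochondria and ATP can misrepresent survival. Should three independent sorts agree on twofold, I'd trust that over the original eightfold.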